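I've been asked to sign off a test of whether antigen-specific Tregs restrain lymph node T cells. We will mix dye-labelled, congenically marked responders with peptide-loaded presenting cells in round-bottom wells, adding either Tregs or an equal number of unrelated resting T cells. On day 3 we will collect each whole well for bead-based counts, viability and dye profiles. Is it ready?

Unequal starting density is the obvious objection, but the filler cells take care of that.

What makes me pause is reading a rate from a single endpoint, since whatever escapes more slowly will seem more plentifully supplied. A transport blocker can raise cellular uridine, possibly by preventing its escape. In a mouse, Tregs appear to hold divided responders in the node, so day 3 can show more cells and more dilution despite suppression.

But that needs somewhere for the control cells to go. Mine are in wells, and I collect everything, so no divided cell can emigrate from either sample. I'll run it as written, and compare live responder counts and dye profiles at the one harvest.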